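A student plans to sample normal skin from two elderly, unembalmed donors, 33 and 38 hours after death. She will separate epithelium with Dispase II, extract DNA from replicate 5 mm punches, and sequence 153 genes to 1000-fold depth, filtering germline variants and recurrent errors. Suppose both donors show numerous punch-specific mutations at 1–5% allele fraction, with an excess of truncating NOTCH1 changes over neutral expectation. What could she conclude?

The first consideration is whether DNA collected a day and a half after death can support calls at such low frequencies. Degradation would have to leave too few intact templates, or produce errors resembling mutations. Neither is likely here. Epidermis breaks down slowly, there has been no embalming fixative to damage the DNA, and short-read sequencing needs fragments of only a few hundred bases. A 5 mm punch should supply tens of thousands of genome copies or more, and the five-hour difference between donors is negligible.

At 1000-fold depth, allele fractions of 1–5% correspond to about 10–50 supporting reads. Random postmortem lesions would affect scattered individual molecules, so they would not repeatedly hit the same base within one punch or favour truncation of NOTCH1. Inherited variants would appear in every punch from a donor, and recurrent errors have been filtered.

The variants therefore mark clones that grew during life. Assuming heterozygous mutations in diploid cells, each occupies about 2–10% of the sampled epithelium, or roughly 0.4–2 mm² of a 20 mm² punch. An excess of truncating changes over neutral expectation means that cells losing NOTCH1 function were more likely to persist and expand to detectable size.

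She could conclude that normal-looking skin in both donors is a patchwork of somatic mutant clones, with positive selection for NOTCH1 inactivation, and that postmortem skin sampled at these delays can reveal them.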